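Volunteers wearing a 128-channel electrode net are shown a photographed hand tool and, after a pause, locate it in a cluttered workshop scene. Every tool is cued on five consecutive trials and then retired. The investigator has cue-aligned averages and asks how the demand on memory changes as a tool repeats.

Electrodes sum positive and negative contributions, so voltage change equals positivity gained plus negativity lost. Photographs can evoke a frontocentral negative slow wave that weakens with repetition. Voltage then rises, mimicking a growing late positive component and heavier load.

It follows that polarity and location must decide the label. Re-reference to averaged mastoids and map 475–700 ms with repetitions combined. If it is frontocentrally negative, score signed Cz means, apart from the N2 (200–250 ms) and N400 (350–450 ms). Higher then means smaller. Evidence is sparse, so check memory conclusions against performance.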